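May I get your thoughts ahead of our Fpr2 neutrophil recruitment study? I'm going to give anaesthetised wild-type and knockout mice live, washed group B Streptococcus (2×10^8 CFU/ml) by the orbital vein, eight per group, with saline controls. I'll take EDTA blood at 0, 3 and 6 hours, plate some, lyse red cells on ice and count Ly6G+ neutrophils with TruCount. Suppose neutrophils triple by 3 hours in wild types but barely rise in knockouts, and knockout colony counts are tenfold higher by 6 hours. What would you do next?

Let's put the events in order. Both groups get the same inoculum, the neutrophil counts separate by 3 hours, and we see the tenfold bacterial gap at 6 hours. That suggests a weak early response followed by poor control.

Could we have it backwards, with extra bacteria killing neutrophils through their haemolysin? To flatten a threefold rise, the knockouts would have to lose about two thirds of their circulating neutrophils by 3 hours while wild types were largely spared. Lysis needs a high local bacterial load, washing removes what was in the culture fluid, and the inoculum is quickly diluted and largely cleared into liver and spleen. Killing might contribute late, but it is an unlikely explanation for the early gap. Our 3-hour plates will show whether the burdens had even diverged by then.

We should also remember that blood counts reflect release from marrow minus departure into tissues. Knockout cells could be leaving faster or sticking in the lungs, although reduced mobilisation is the simpler reading.

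So we take this as evidence that Fpr2 supports early neutrophil mobilisation and bacterial control, and we go after the mechanism. After checking baseline counts and 3-hour colony counts, we'd measure plasma CXCL1, CXCL2 and G-CSF at 1 to 3 hours, alongside neutrophil numbers and viability in marrow, blood, spleen and lung. We'd also compare chemotaxis of isolated neutrophils towards an Fpr2 agonist and CXCL1. If chemokines are low but the cells respond to CXCL1, we'd test whether supplying it early restores both neutrophil counts and clearance.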